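A vaccine researcher would naturally assume that cells staining faintly for HIV envelope protein carry little of it. However, a sugar chain can shield the antibody's landing site on a plentiful protein, as antibodies directed elsewhere reveal. Any method that grips a molecule at one spot can miss it when that spot is covered.

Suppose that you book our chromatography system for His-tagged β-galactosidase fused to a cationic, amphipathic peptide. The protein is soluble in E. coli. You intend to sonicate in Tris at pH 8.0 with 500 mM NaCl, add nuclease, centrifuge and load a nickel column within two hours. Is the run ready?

We would amend it. Our resin, like that antibody, recognises one spot, and fusions of this kind often escape into the flow-through and wash. You risk a meagre, dirty eluate despite good expression. A covered His tag is a possible explanation, although no particular shield has been identified.

Please lyse the day before. Before centrifuging, add one volume of 2% sarkosyl to nine of lysate, and mix gently for 15–18 hours at room temperature. Bring elution buffer containing 500 mM imidazole and 0.2% sarkosyl. Treatment can markedly raise capture and purity while leaving the protein folded. For your first booking, run an untreated portion too, compare losses by Western blot, and check activity after dialysis.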